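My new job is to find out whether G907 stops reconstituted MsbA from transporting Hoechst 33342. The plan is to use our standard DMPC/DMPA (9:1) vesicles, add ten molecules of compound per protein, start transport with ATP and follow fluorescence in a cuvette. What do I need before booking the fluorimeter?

I need a dose that works in my membranes, or an unchanged trace will tell me very little. Healthy MsbA is no guarantee of that. Tenfold G907 slows its ATPase in POPE/POPG (4:1), whereas our standard lipids call for roughly 300-fold to get substantial inhibition. I can't assume transport shows the same gap, so I'll measure both activities.

I'll split one purification between the two mixtures and give each solvent only or a 10-, 100- or 300-fold molar excess. Lipid-to-protein ratio, temperature and preincubation stay fixed. I don't know whether the top dose aggregates or damages vesicles, so I'll check scattering and leakage, and run protein-free dye blanks.

If nothing is inhibited anywhere, I'll troubleshoot the stock and the assay. If a low dose works in both, our vesicles can stay. If POPE/POPG needs far less, as I expect for the ATPase, the transport work moves there. I'll order POPE and POPG today and book the main run after the titration.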